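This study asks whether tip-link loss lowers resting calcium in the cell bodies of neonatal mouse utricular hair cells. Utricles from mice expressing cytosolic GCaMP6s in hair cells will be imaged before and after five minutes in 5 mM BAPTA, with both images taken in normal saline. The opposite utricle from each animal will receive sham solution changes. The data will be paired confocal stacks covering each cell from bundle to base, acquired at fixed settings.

Somatic fluorescence will be measured over the whole cell body. A narrower region is needed when hair cells are loaded with an AM ester such as Fluo-4 AM, because organelles below the cuticular plate appear to retain dye that stays bright after transduction stops. Such experiments use the lower half of the soma to avoid understating the decrease. Here the cells make the indicator in their cytosol, so there is no ester loading to create that pool.

Stacks will be registered and checked for saturation. One outline per soma, excluding the bundle, will be applied to both time points. Extruding cells and cells with splayed bundles will be excluded on morphology, without reference to dimming.

For each cell, background-subtracted mean intensity after treatment will be divided by its value before treatment. These ratios will be averaged within each utricle, and treated and sham utricles will be compared within animals. The sham accounts for bleaching and handling. Results will be reported as relative fluorescence, without conversion to calcium concentration.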